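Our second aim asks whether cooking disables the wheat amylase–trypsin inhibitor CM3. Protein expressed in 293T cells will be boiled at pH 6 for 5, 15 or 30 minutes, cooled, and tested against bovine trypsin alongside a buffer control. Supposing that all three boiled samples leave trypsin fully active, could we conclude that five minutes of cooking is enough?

This aim infers destruction from the absence of an activity, but credits the starting material with that activity only because of its family name. A single subunit made in another organism need not behave like the mixture extracted from the natural source. If it starts without the activity, any treatment will appear to have worked.

Here boiling would get the credit for something already true of the unheated protein, so even a heat-resistant CM3 would be declared easy to destroy.

CM3 made in human cells inhibits neither trypsin nor α-amylase, for reasons still unsettled. Changing to Pichia is no answer, since its 0.19, CM1 and CM3 also lack both activities. I recommend α-glucosidase, which 293T-derived CM3 does inhibit, according to a single report. Start with the yeast enzyme at about 0.1 U/mL, pH 6.8, and p-nitrophenyl-α-D-glucopyranoside at or below its Km. Establish that unheated CM3 inhibits dose-dependently and that a mock purification does not. Then compare each boiled sample's IC50 with the unheated value, and limit your claim to this activity of the recombinant protein.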